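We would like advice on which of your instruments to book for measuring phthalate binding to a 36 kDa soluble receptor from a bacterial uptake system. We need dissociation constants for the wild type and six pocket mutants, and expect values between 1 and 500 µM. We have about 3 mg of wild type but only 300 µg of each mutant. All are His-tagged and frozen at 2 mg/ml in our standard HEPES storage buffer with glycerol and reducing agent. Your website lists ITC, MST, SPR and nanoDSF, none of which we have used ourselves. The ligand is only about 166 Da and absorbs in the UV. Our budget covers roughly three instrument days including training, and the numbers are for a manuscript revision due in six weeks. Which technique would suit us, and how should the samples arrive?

Book nanoDSF for a first screen and MST for the dissociation constants, with ITC to validate the wild type. Each mutant provides only about 8 nmol, too little for ITC at weak affinities, and such a small ligand makes SPR demanding.

1. Spend half a day on nanoDSF at 0.2 mg/ml, with and without 2 mM phthalate, to check folding. Thermal shifts support binding but do not directly give Kd.
2. Allow two days for MST, using red His-tag dye to avoid UV interference. Start with 50 nM protein, 0.05% Tween 20 and 16 twofold dilutions from 10 mM ligand, in triplicate.
3. Use the remaining half day for wild-type ITC, with about 40 µM protein, 0.5 mM ligand and a ligand-into-buffer control.

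If MST gives no response, try amine labelling, then nanoDSF titrations with isothermal analysis, which give affinities near the melting temperature.

Send small aliquots on dry ice with the buffer recipe and 50 ml of matching buffer. Exchange into HEPES and salt without DTT, EDTA or imidazole, which can disrupt His-tag labelling, and dialyse the ITC sample. Bring 50 mM phthalate in that dialysis buffer with the pH readjusted, since acidification can mimic binding.

Check whether your reducing agent is TCEP, whose three carboxylates might let it compete with phthalate and inflate your Kd values. Omit reductant if you can, or use 1 mM β-mercaptoethanol. If you need TCEP, use at most 0.5 mM and confirm that it leaves the wild-type Kd unchanged at matched pH.

These receptors often copurify with ligand, so dialyse thoroughly, and book within two weeks to leave time for analysis.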